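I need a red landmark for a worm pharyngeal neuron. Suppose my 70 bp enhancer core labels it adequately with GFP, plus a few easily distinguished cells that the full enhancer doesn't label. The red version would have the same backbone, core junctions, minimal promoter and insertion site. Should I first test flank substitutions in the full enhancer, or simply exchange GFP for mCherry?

You are relying on a trimmed element whose pattern differs from its parent's, and such pieces can be poor guides to behaviour in other surroundings. A core that works alone can even go silent between substituted flanks.

For that to catch you out, though, the DNA beside the core must differ between the construct you tested and the one you use. Yours is identical, down to the junctions, and you are making no claim about the native flanks. A substitution series would describe constructs you don't need.

Take the second route. Swap the coding sequence, verify the plasmid, and make and inspect your lines as usual.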